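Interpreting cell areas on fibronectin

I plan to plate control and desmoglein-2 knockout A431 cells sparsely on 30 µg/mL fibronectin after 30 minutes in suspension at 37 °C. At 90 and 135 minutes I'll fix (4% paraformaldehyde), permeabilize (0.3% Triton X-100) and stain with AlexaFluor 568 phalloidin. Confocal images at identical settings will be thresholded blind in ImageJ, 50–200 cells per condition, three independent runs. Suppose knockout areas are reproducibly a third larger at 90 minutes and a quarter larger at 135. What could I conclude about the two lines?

A thresholded phalloidin image reports the footprint only if the cell edge is bright enough to detect, so the first question is whether the knockout could move the outline by changing actin staining. For a cell roughly 30 µm across, a third more area means about 2.3 µm more radius all round. Modest brightness differences usually shift a sharp edge by a few tenths of a micrometre. The threshold would have to miss whole lamellae in controls, which is unlikely because their margins are rich in F-actin. Overlaying a few masks on contrast-enhanced images would reveal such a failure.

The handling could also affect the lines unequally. Detachment disturbs surface proteins, and suspension shuts down adhesion signalling and allows cells to clump. Controls might retain more neighbours, but sparse plating and measuring single cells remove most of that effect. Paraformaldehyde can cause slight shrinkage or blebbing, and Triton extracts membrane, but the cross-linked actin outline survives, and phalloidin arrives too late to alter spreading. None of these steps plausibly produces a genotype-specific difference of 25–33%. Fibronectin engages integrins as intended, with the same coating for both lines.

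Finally, knockout cells might simply be bigger. At the same shape, these area differences would require roughly 40–55% more volume. That is a substantial change which nothing here suggests, and it would be apparent from diameters in suspension.

The supported conclusion is that the knockout line spreads over a larger area than the control during early attachment to fibronectin, at both 90 and 135 minutes. This is consistent with desmoglein-2 restraining spreading even without cell–cell contacts. The two time points do not establish whether final areas differ or controls eventually catch up, and attributing the phenotype specifically to desmoglein-2 loss would take a rescue or an independent knockout.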